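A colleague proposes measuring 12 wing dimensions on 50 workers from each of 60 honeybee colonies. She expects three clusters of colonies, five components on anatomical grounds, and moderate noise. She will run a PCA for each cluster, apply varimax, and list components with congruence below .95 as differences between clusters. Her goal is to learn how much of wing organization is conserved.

The sampling is fine, but the analysis would list conserved components as differences. After varimax, separately fitted components nearly always miss that cut-off even when exactly shared. Switching to maximal congruence rotation still loses about half.

She should run common and cluster-specific simultaneous component analysis on data standardized within colonies. This fits every colony at once, with s components varying between clusters and the others having identical loadings. For each s from zero to five, she should retain the best of 25 random starts plus one from the all-specific fit, and note the explained variance, R(s). The largest [R(s)−R(s−1)]/[R(s+1)−R(s)] among s = 2, 3 and 4 marks the elbow, but she must view the whole curve in case it lies elsewhere.

Her anatomical total is valuable. With model-simulated data, knowing it yields the correct shared count almost nine times in ten, while estimating it yields about five. Slightly different components sometimes get pooled, so sharing won't prove identity.

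I recommend dropping the threshold and calling conserved whatever remains common at the elbow.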